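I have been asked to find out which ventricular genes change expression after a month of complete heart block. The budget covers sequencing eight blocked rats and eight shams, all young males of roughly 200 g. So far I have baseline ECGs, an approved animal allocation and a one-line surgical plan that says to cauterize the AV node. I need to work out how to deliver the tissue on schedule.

My samples depend on rats surviving with lasting block. I would instinctively insert a needle, but current makes it stick, and extracting it often causes fatal tearing. Instead I will polish a blunt 0.8 mm wire, rest it on the myocardium between fat pad and aorta, and coagulate for 3 seconds at 25 W. I must clear the aorta, which a 2 mm tip would probably hit, killing the rat. Other labs report varying outcomes, so I will confirm survival and four-week block in a pilot before booking sequencing.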